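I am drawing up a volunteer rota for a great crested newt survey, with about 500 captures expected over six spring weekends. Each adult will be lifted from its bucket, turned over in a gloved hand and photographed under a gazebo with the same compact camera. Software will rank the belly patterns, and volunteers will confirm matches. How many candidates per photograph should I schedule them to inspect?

That number depends on how much of each picture belongs to the animal's permanent pattern, and your subject is shiny, curved and free to bend. On any such surface, highlights erase detail, relief adds dark features, and flexing rearranges what remains. These effects differ at every exposure, so the correct image slips down the ranking.

I suspect that wet, granular flanks and a wriggling trunk will do this to your newts. A short list would then miss recaptures and inflate the population estimate, while a long one would consume your volunteers' time.

With adult agile frogs, the answer is brief submersion while an assistant gently draws the legs back by the ankles. Water suppresses gloss and shadows, and the hold fixes the posture. Newts will need a different hold, and the benefit needs checking.

Before fixing the rota, try rinsing each newt and steadying it briefly, body straight, in a clear dish of shallow, clean water. Photograph the belly squarely through the base, against a plain background, with no flash or direct sun. Take your handheld picture too. For each method, query verified recaptures against a database near your final size, with one true match apiece, and calculate the fraction ranked worse than 1, 10 and 20. Adopt the submerged pose if it does better, and schedule the shortest list whose losses you can accept.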